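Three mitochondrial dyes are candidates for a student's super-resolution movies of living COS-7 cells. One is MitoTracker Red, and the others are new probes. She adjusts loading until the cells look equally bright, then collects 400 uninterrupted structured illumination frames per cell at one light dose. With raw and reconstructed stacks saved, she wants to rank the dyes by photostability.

**Question 1. Why might average cell brightness pick the wrong winner?**

Light injures mitochondria, which can then lose dye to the endoplasmic reticulum (ER). That dye still contributes to the average, so a leaky probe appears durable and may even brighten at first.

**Question 2. What should she calculate to rank them?**

She should generate a mitochondrial mask with a recalculated automatic threshold at each time point, confirming that it includes dim mitochondria and omits ER. Using averaged raw images, she measures the mask mean M and cell-free background B. Retention at frame n is [M(n) − B(n)]/[M(1) − B(1)]. She compares when it reaches 0.8 and where it ends, displaying whole-cell retention on the same axes. A higher whole-cell curve suggests escaped dye.

**Question 3. Does the result measure bleaching alone?**

No, it measures usable signal, which also falls through leakage and swelling. She should score leakage from the background-corrected ratio of surrounding cytoplasm to mitochondria, and swelling as frames until reconstructed mitochondrial width grows by 25%. Isolating bleaching requires immobilized dye.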